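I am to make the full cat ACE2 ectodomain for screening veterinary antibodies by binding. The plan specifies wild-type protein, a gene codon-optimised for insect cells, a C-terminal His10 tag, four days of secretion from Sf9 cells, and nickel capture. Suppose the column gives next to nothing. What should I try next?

Codon usage is the usual suspect, but the gene is already optimised.

What bothers me is leaving an unrestrained enzyme for days beside a possible substrate. Such mixtures keep turning over, and the starting form ends up underrepresented. Arginine can largely disappear from mouse blood waiting on ice, probably through arginase. If my tag disappears likewise, I'll mistake plentiful untagged protein for failed expression.

Human ACE2, a zinc carboxypeptidase, probably eats its own C-terminal tag in culture. I can't assume the cat enzyme does, so I'll blot the medium for His and with an antibody that recognises cat ACE2. Strong ACE2 with weak His would indicate tag loss. I'd then align the sequences and test the equivalent of human T371W, which blocks the pocket. I don't need activity, and the human mutant gives about 10 mg/L, while EDTA protection gives a tenth of that at best.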